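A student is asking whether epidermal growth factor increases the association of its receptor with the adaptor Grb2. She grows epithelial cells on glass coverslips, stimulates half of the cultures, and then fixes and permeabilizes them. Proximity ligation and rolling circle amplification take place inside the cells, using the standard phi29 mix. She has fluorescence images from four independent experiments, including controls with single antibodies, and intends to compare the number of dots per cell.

**Question 1. Under what conditions does the standard mix make dot counts unreliable?**

Trouble arises when products grow from circles anchored on streptavidin-coated glass. They sprawl into weak, uneven objects that software may skip or divide. In that format, amplifying with 15% PEG 4000 yields roughly one compact dot for each captured circle.

**Question 2. Does the student need to change her mix?**

She does not. Her products form within fixed cells, and the coverslip merely supports those cells, so the DNA is not growing on an exposed streptavidin coating. PEG has no established advantage for this kind of assay. The evidence on that point is limited, and she could check with a spare pair of coverslips, but her analysis need not wait.

**Question 3. How should she make the comparison?**

She should outline the cells, count dots with identical settings throughout, and verify that the controls are low and the dots are separate. She should then calculate mean dots per cell for each condition and compare the four pairs of experimental means.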